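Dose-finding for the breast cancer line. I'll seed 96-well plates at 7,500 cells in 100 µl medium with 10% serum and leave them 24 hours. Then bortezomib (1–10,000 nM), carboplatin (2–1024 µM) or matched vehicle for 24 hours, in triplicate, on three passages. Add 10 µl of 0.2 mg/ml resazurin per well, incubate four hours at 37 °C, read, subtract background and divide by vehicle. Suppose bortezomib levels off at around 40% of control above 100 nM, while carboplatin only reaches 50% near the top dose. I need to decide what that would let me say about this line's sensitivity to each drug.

Live cells reduce resazurin to fluorescent resorufin, so the signal tracks cell number and metabolism. Could the drugs convert the dye themselves? Neither is an effective reductant, and bortezomib plateaus at 0.1 µM against roughly 70 µM dye, so I can read both curves as cellular effects.

The line responds to bortezomib at nanomolar doses, with the half-maximal effect below 100 nM and maximum inhibition around 60%. The remaining signal needn't mean resistant cells, since dying takes time. Carboplatin is weak over this exposure, with an IC50 of roughly 1 mM, loosely defined at the edge of my range. I'll report both as 24-hour sensitivities, expecting slow-acting carboplatin's IC50 to fall with longer treatment.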